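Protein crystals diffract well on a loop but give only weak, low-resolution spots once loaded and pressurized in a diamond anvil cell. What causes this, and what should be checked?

The likeliest cause is that the diamonds and liquid absorb signal and add background, followed by damage during loading or compression. To separate these, expose one crystal on a room-temperature loop, then in the closed cell before pressurizing, then after each small pressure step.

1. If spots are weak but sharp from the outset, suspect absorption, background or centring. Use roughly 25 to 35 keV with a suitable detector, choose a larger crystal, match the beam to it and centre by rastering. Powder rings suggest that you are clipping the gasket.
2. If spots are smeared on closing, suspect drying, dissolution or crushing. Load quickly in mother liquor with a few percent extra precipitant, leaving at least 50 µm of headroom because the gasket thins.
3. If diffraction fades with pressure, check for anvil contact or a solidified medium, and use ruby to rule out an overshoot. Try 25 to 50 MPa steps with ten-minute waits. Reproducible failure at one pressure suggests a conformational or packing transition. Holding a fresh crystal overnight well below that pressure before going higher may give the lattice time to adjust. Otherwise, work below it or change crystal form.
4. If it fades with exposure but a fresh region diffracts, it is radiation damage. Translate between wedges and merge crystals.

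If your loop test was cryogenic, some loss may simply reflect room temperature. A lysozyme loading is a cheap check of the whole setup.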